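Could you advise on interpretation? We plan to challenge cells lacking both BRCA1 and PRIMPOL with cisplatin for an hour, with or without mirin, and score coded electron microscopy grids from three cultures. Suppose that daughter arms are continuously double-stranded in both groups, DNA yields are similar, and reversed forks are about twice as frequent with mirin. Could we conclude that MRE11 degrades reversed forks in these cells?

Most people would first ask about wishful scoring of ambiguous junctions, but coding the grids takes care of that.

You are also inferring a mechanism from one inhibitor, which misleads when the drug moves a second process affecting the same measurement. Ranolazine, for instance, lengthens the electrical impulse it should shorten in mouse heart cells, probably through additional currents. With mirin, the concern is PRIMPOL repriming. Where that is active, the drug reduces the detectable gaps left behind forks and may send those forks into reversal, imitating rescue from degradation.

For that to happen, there must be repriming forks to divert. Your cells have no PRIMPOL, and the unbroken daughter arms without mirin would give no sign of another gap-forming route taking over. So yes, that result would support MRE11-dependent degradation of reversed forks. Run the comparison as designed and give it the usual reading.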